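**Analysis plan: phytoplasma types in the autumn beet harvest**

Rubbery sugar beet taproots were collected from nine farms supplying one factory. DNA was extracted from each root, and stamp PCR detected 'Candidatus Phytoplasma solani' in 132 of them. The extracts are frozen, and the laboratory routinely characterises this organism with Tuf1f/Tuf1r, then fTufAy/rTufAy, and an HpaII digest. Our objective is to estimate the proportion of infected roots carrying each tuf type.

The routine PCR could leave nearly half of these infections untyped, so we will order a second primer system now. Whenever the 940 bp band is faint or absent, we will amplify the original extract with fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1, before considering repeats or re-extraction. This should recover most failures, although evidence across regions is limited, so we will report each system's yield.

All products will receive separate HpaII (37°C) and TaiI (65°C) digests, because HpaII alone lets tuf-d pass as tuf-b. Patterns will be read on 8% polyacrylamide against references amplified with matching primers.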